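Disabling something often leaves enough of it working to hide its importance. Two things I've been reading show this.

The traditional mutant used to stop bacterial RNA polymerase binding the stress signal ppGpp at one site is only mildly sensitive to DNA damage, possibly because some binding persists. Wrecking the pocket more thoroughly shows that the site matters greatly.

Likewise, after the gene for the transporter LAT4 is deleted in mouse kidney, long-lived cells keep the protein for weeks. Early tests risk understating its role, so the protein must be measured in the region where it works. In both cases, "disabled" promises more than anyone has verified.

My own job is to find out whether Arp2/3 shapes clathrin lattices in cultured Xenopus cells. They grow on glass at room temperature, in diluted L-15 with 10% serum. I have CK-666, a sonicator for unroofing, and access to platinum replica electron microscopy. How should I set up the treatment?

I too would be judging a role from a loss that might be partial. The drug corresponds to the mutation or deletion, and surviving branched actin to the lingering transporter. Any error would make Arp2/3 look too unimportant.

Neither a better allele nor a longer wait translates directly, because the known obstacle here is the medium. Mammalian cells in 2–10% serum retain abundant branched actin under CK-666, for unsettled reasons. For frog cells that's only a suspicion, so I need a pilot.

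I'll borrow the mammalian regimen at my cells' own temperature: about 18 hours in 0.1% serum, then four hours with 200 µM drug in 0.1%. Alongside it I'll treat in full serum, giving each condition its own DMSO control, since starvation may enlarge lattices. If cells detach, I'll skip the overnight step and try 100 µM in 0.1%. In every replica I'll score lattices touching branched networks, and accept a regimen only if most treated lattices lack them while controls keep them.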